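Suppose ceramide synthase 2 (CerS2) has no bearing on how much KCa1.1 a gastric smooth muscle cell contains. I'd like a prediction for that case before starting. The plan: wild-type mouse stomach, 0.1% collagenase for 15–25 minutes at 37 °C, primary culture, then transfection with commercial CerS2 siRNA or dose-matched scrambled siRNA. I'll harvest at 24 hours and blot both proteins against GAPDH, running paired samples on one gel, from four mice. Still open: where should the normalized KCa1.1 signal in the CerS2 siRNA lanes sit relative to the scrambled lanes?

The KCa1.1 signal should sit level with the scrambled lanes. After normalization to GAPDH, the four paired ratios should scatter around 1.0 with no consistent direction, and differences of roughly 10–25% in individual pairs would be ordinary blot variation. Each pair shares its mouse, digestion, transfection dose and gel, so those factors should largely cancel.

Could the siRNA move the channel by disturbing another ceramide synthase? Compensation is one route, but that would be a downstream consequence of losing CerS2. If it changed KCa1.1 abundance, CerS2 would have a bearing on the channel, which is the possibility we have set aside. Direct off-target silencing is the other route. It would require the siRNA to recognize a related transcript, deplete that enzyme, alter the cell's lipids and thereby change the amount of a membrane channel, all within 24 hours. Commercial sequences are normally selected to avoid close matches to related genes, and nothing here suggests that this chain of events is likely. It gives no reason to predict a shift either way.

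The prediction therefore stays at a KCa1.1 ratio of about 1, alongside a weaker CerS2 band in the targeted lanes. That reduction may be only partial at 24 hours, because existing protein has to turn over, but in the case proposed, KCa1.1 should be unchanged however deep the knockdown goes.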